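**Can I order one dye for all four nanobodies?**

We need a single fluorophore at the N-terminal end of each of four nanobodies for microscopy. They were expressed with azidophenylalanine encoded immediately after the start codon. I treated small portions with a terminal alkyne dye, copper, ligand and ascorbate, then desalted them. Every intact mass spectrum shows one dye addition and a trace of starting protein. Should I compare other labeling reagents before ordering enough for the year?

**Best answer**

Order the dye and scale up the reaction you already have. Your spectra support one label at the intended position on all four nanobodies.

Comparing reagents protein by protein matters when a small molecule has to pick out the natural N-terminus from all the other groups on the surface. With 2-pyridinecarboxaldehydes, for example, the intended adduct can come off, persistent adducts can form elsewhere, and the balance changes from one protein to the next. In that setting, the right mass can conceal the wrong site.

You fixed your site when you encoded azidophenylalanine. Copper-catalyzed cycloaddition joins the alkyne to an azide, and each nanobody has just one, at a known position. The triazole it forms does not reverse during storage or imaging. You have also already checked conversion on every protein, so a panel of other chemistries would not change your decision.

Remove the copper and free dye, take the routine mass spectrum of each large batch, confirm antigen binding as you normally would, and store the aliquots in the dark.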